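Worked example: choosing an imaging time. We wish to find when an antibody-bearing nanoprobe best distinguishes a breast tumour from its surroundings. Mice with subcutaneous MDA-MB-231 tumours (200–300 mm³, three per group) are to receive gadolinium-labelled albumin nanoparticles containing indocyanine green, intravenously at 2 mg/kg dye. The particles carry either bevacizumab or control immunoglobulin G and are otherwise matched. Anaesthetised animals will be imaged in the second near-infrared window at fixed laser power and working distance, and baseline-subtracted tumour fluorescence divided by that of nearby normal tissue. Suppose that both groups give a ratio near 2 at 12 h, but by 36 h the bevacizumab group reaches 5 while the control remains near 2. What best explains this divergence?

Both particles can enter a tumour through leaky vessels, and albumin itself encourages uptake. At 12 h, circulating probe also contributes to both tumour and reference signals. A shared ratio near 2 therefore fits passive delivery, while the later difference requires something that depends on the antibody.

Indocyanine green can leave albumin, and its brightness changes with packing and protein binding. However, the dye, carrier and gadolinium label are matched, as are anaesthesia and illumination, and both antibodies bring an Fc region. Leakage or dequenching would have to differ enough between the preparations to change contrast 2.5-fold, despite producing no difference at 12 h. That is unlikely, and extensive leakage would tend to make the groups converge.

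A ratio can also rise because its denominator falls. Faster background clearance alone would require normal tissue in the bevacizumab group to be 60% dimmer for the same tumour signal. That is a large difference for matched particles, and it is easily checked by plotting the two regions separately.

Bevacizumab also neutralizes VEGF-A and may alter tumour vessels at this dose. Its usual effect is to reduce permeability, which tends to restrict particle entry. Improved perfusion or slower escape could contribute, but is less likely to produce the whole late gain. Control particles given with an equivalent dose of free bevacizumab would measure that contribution.

The best explanation is VEGF-A-dependent retention following similar passive delivery. Bevacizumab binds the human VEGF-A made by the tumour, including forms held in the matrix and near cell surfaces, so targeted particles persist while unbound probe clears. Control particles leave tumour and surrounding tissue roughly in proportion, keeping their ratio near 2. Of the two times, 36 h is the better choice, provided absolute signal remains well above baseline, although later measurements would be needed to locate the true optimum.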